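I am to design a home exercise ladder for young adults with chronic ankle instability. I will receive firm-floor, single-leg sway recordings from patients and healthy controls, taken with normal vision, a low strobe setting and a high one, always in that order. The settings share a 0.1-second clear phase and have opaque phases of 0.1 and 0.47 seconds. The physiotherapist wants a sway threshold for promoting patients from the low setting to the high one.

Before I choose a threshold, I need to know that promotion leads to a harder exercise. These settings give 50% occlusion at 5 Hz and 82.5% at 1.75 Hz, and I will report them that way. The higher one can fail to increase sway in this stance. On thin evidence, patients like ours can even sway more slowly with it, so apparent progress could be a move to an easier task.

I will keep the settings as categories, calculate percent change from normal vision, and test the group-by-setting interaction before pooling. I also need the failed trials, which may contain the worst balance.

Even then, these recordings cannot separate setting from practice, and I can't assume flicker explains any reversal. I would need a supervised patient pilot in both orders, where safe, with eyes-open and eyes-closed references, comparing velocity and failures.

Unless that shows the high setting to be reliably harder in both orders, I will hold one strobe setting and build the ladder from progressively softer foam.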